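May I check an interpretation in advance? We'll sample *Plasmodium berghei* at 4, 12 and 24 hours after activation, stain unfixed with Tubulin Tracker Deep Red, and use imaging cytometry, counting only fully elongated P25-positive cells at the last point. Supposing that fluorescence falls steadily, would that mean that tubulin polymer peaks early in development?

Many would suspect failed development, but your last gate admits only cells that have elongated. The weakness is that the route to your target may change along with the target itself. Increasing protection then passes for decreasing amount. Something comparable probably happens when tightly packed RNA-protein particles resist an RNA-cutting enzyme, so that real RNA links appear not to exist. With dye for enzyme and microtubules for RNA, your early peak could be fictitious.

Although 4-hour cells stain directly, intact 24-hour ookinetes can admit almost none of this dye. The onset is unknown and other labs' findings conflict, so divide both later samples. Stain half directly, and half after 2 minutes in 250 µg/mL lysophosphatidylcholine and a wash. If exclusion is responsible, some treated ookinetes should reveal peripheral arrays. Report patterns and labelled fractions, because intensity still won't measure polymer.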